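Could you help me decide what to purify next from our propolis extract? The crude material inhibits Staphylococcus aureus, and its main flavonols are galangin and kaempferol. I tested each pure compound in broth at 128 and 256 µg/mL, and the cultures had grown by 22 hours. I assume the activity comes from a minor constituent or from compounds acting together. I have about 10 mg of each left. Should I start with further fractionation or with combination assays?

Ruling out those two now could send you searching for an active ingredient you already have. Both can inhibit S. aureus over a narrow range, with growth reappearing at two to four times the minimum inhibitory concentration (MIC). Both your doses could lie above that range, so they do not establish "MIC > 256."

First, run each compound through doubling concentrations from 8 to 512 µg/mL, with matched solvent and a cell-free blank for every dose. Keep the upper end, because some flavonols need it or kill there without regrowth. Compare every blank-corrected well with the solvent control, and pursue anything that cuts growth by about half, whatever happens above it.

Results differ among labs, and your strain may show no reversal. If one appears, repeat the series with hourly OD600 readings for 24 hours.

Then compare each active range with the amount of that compound present in an inhibitory dose of extract. If they overlap, you have a candidate explanation. If neither compound accounts for the activity, continue fractionating and consider combinations.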